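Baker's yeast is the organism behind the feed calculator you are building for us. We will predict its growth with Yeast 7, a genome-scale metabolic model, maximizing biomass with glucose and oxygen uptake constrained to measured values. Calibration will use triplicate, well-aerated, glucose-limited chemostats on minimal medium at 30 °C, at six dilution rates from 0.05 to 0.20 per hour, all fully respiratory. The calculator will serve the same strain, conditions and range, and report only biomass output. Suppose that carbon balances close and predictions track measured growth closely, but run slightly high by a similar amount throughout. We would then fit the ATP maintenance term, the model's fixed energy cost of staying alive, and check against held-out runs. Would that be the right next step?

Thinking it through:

The shape of the error tells you which parameter to suspect. In a respiratory, glucose-limited culture, growth rate is roughly the maximum yield multiplied by whatever glucose uptake remains after maintenance. Underestimating a fixed ATP cost therefore adds about the same amount to predicted growth at every dilution rate, which is the pattern you describe. An error in the growth-associated ATP cost would instead produce a gap that grows about fourfold between 0.05 and 0.20 per hour, so that is a poorer explanation.

Missing carbon could also make predictions run high, since the model would turn into biomass what the cells had actually excreted, or what you had lost during sampling. However, your carbon balances close and the cultures are fully respiratory, leaving little room for unnoticed ethanol or substantial dry weight losses. Your range also stays below the rates at which baker's yeast typically begins aerobic fermentation, so a change of metabolic regime is unlikely to distort the fit.

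A subtler risk is that maintenance absorbs small errors in respiratory efficiency or biomass composition. Making slightly less ATP per oxygen and spending slightly more ATP can look alike, so the fitted value may not be the true physiological cost. That would matter if you were reporting internal fluxes or extrapolating to another strain, feed or temperature. Your calculator reports only biomass under the calibration conditions, where either explanation gives practically the same answer.

Overfitting is also unlikely. You would be adjusting one parameter against six dilution rates in triplicate, which gives it very little freedom to chase noise. The held-out runs will then show directly whether the correction carries over to cultures that played no part in the fit.

Yes, fitting the ATP maintenance term is the right next step, and I am confident that it suits this purpose. It matches the form of the discrepancy, and your validation tests exactly what the calculator has to deliver. Go ahead as planned.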